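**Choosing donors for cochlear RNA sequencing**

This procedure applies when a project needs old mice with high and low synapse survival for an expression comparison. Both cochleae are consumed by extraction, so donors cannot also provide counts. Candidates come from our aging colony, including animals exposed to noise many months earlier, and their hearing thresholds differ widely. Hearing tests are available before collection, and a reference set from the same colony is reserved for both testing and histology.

1. **Confirm that broad loss is expected.** Exclude recently exposed animals. A calibration built on broad loss overestimates synapses inside a fresh focal lesion and could put damaged ears in the high group.

2. **Measure brainstem wave 1 amplitude at 60 dB SPL in donors and reference mice.** This is the key choice. The customary 80 dB SPL is meant to limit outer hair cell influence, yet it predicts counts less accurately, by around half a synapse per inner hair cell. Misclassified donors dilute expression differences.

3. **Verify the peak in the least sensitive ears.** Increase averaging before increasing level, to preserve the benefit of the softer tone. Add 70 and 80 as separate candidates when time permits. Skip growth slopes, which bring no improvement for this kind of loss.

4. **Calibrate on the reference set.** Fit synapses = b0 + b1 × amplitude + b2 × DPOAE, with all terms at the same frequency. DPOAE means distortion product emission threshold, or level at L2 = 40 dB SPL. Its contribution is small enough to omit for wave 1.

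5. **Treat envelope following responses as optional.** They add little to a 60 dB recording. If required, present 1000 Hz rectangular modulation at 70 dB SPL, full depth and 25% duty cycle. Add the amplitudes at the first five multiples of 1000 Hz and take 20 log10, with no noise-floor normalization. Retain DPOAE, which matters more for this measure.

6. **Validate locally.** The preferred level rests on one strain at 16 and 32 kHz. Run repeated ten-fold cross-validation by animal, selecting levels inside training folds. Require lower root-mean-square error than intercept-only and DPOAE-only models, and examine residuals by threshold, frequency and exposure.

7. **Select well-separated donors.** Predictions are uncertain by about two synapses, so avoid borderline animals. Carry emission values into the expression analysis, because the groups may also differ in hair cell health.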